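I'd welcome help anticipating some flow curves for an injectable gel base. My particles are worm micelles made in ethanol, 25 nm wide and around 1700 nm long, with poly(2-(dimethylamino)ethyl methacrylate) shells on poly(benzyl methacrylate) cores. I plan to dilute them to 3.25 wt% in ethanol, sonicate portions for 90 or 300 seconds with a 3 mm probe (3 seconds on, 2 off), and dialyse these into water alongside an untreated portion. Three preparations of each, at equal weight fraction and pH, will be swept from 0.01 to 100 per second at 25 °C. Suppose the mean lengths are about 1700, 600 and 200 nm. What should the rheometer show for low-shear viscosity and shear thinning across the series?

At equal weight fraction and width, cutting leaves the total contour length unchanged but reduces how much each worm entangles. Could sonication also alter the width? That would require chains to repack, and poly(benzyl methacrylate) cores have little mobility near room temperature. With pulsing and ordinary cooling, the worms should snap while keeping their diameter. Even a 10% change in width would be small beside an 8.5-fold change in length.

Your aspect ratios are about 68, 24 and 8. At a volume fraction of roughly 3%, the longest worms are well entangled, the middle ones overlap moderately, and the shortest barely overlap. Shorter worms also relax much faster, so they need higher shear rates to align.

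Low-shear viscosity should therefore fall steeply with length, probably by orders of magnitude overall. The 1700 nm sample should thin strongly, perhaps with no plateau even at 0.01 per second. The 600 nm sample should thin less and start later, and the 200 nm sample should be runny and nearly Newtonian, with the curves drawing closer towards 100 per second.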